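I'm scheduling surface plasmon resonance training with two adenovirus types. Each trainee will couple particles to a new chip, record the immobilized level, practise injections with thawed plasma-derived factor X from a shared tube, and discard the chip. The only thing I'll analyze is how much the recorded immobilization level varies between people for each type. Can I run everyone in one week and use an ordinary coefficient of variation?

One tube serving unlike samples does catch my attention, because an impurity may affect one sample more than another and create a convincing difference. Plasma factor X can contain active factor Xa, which upsets binding measurements on certain adenovirus types. For an affinity comparison, you would inactivate it with GGACK and dialyze.

It may well affect your trainees' practice curves. To bias your answer, however, it would have to reach the particles before you took the number you need. You record that number before any factor X is injected, and no exposed chip passes to the next person.

Book the week and use the stock as supplied. For each type, divide the standard deviation of the immobilized levels by their mean.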